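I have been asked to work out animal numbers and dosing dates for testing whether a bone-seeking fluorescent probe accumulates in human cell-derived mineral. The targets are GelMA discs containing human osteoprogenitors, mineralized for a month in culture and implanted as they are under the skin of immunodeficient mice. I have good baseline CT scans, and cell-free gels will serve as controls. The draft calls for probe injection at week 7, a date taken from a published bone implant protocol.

Before calculating numbers, I need to know whether the target will exist on dosing day. Our discs get no osteoinductive factor, so their mineral may be visible through week 3 and largely gone from about week 5. A dark implant at week 7 could make me reject a perfectly good probe, and extra mice would not fix that.

I will check whether the borrowed protocol used BMP-2. If so, only its control arm without BMP-2 could guide us.

My provisional plan is to inject at week 2, confirm mineral by CT that day, and finish fluorescence imaging and histology by week 3. Adding BMP-2 at implantation would allow later dosing, but host-made mineral would complicate our question.

Since this window is poorly established, I will first scan a small pilot weekly through week 5, using a fixed threshold and a hydroxyapatite phantom. Retention is mineralized volume times mean density, divided by that implant's baseline content. I will dose before retention drops substantially and estimate animal numbers from probe variability at that date.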